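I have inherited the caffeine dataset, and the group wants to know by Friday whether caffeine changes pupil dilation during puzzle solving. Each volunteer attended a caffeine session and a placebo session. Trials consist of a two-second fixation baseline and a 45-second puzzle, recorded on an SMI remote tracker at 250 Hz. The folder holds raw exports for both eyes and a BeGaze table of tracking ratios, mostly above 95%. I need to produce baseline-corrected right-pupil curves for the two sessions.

Ordinarily I would keep the high-ratio trials, interpolate and average, but that could fill my curves with long stretches nobody measured. SMI's ratio forgives anything labeled a blink, and the label apparently has no time limit. Fifteen missing seconds could pass unnoticed. If volunteers fidget more on caffeine, those filled gaps could distort the drug effect.

So I will first count raw right-eye samples that have a positive diameter and no blink label. That count over 250 gives seconds, and seconds over full trial duration gives coverage. I will look for poor coverage and drop trials whose longest blink exceeds 5,000 ms.

Baselines need tighter rules, because every corrected point depends on them. I will require at least 200 valid samples and no blink beyond 500 ms. These limits are only starting points, so I will check them against our blink and coverage distributions.

Then I can trim 100 ms on each side of blinks, recount, interpolate, correct and average. I should warn the group that many trials may go, and show exclusions and usable seconds for each session.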